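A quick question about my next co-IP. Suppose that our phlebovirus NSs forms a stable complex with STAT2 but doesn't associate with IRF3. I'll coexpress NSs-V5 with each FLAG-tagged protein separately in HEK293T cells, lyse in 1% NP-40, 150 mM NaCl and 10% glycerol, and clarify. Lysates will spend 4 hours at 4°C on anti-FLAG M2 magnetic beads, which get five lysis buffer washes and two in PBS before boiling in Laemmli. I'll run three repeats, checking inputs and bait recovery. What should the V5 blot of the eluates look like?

Let's follow one NSs molecule. In the cell it meets abundant FLAG-STAT2 and binds. Then the membrane dissolves, and it finds itself diluted in mild detergent at roughly physiological salt, conditions that most stable complexes tolerate.

Its first hazard is the clarifying spin. Some phlebovirus NSs proteins form inclusions or filaments, so our complex could end up in the pellet. We would need to lose nearly all of it to erase the signal, though, and overexpression usually leaves a workable soluble pool. Inputs taken after clarification will show us that.

Next it spends four hours on the beads and goes through seven washes. A fleeting interaction could come apart here, but we have assumed a stable one, and the cold generally slows dissociation. The brief PBS washes offer no particular reason to let go. In the IRF3 tube, NSs has no partner holding it to the beads, so it washes away.

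Finally, boiling releases NSs along with some M2 antibody chains. If we detect V5 with an anti-mouse secondary, we may see bands near 25 and 50 kDa in both lanes. Tagged NSs should run between them, at roughly 30 to 38 kDa depending on the virus, so they should be distinguishable. A rabbit or directly conjugated anti-V5 largely avoids them.

We should therefore see a clear NSs-V5 band in the FLAG-STAT2 eluate and no band, or only faint background, in the FLAG-IRF3 eluate, with NSs present in both inputs and both baits recovered.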